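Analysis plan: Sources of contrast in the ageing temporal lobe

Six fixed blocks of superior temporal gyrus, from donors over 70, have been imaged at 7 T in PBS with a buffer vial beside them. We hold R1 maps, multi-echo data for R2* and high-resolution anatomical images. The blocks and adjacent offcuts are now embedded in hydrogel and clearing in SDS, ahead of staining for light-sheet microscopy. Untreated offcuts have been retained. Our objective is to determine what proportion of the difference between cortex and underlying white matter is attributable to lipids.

The analysis requires two scans after clearing, one of them at the original tissue size. SDS-cleared blocks can reach about three times their initial volume and remain enlarged in PBS. A simple before-and-after comparison would count the resulting dilution as a lipid effect and probably overstate it.

1. After SDS washout, we will repeat the baseline protocol in PBS to obtain the buffer-matched measurement.

2. Before staining, we will transfer the blocks to 47.5% 2,2′-thiodiethanol (TDE) and monitor them until volumes and rates plateau. We will then acquire the volume-matched measurement. Every session will include a vial of its medium.

3. We will segment grey and white matter at all three stages and calculate v, the volume relative to baseline, for each. Blocks that do not return to near v = 1 in TDE will be flagged as unmatched.

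4. Separately for R1 and R2*, we will compute C = R(white) − R(grey) and the fractional loss, 1 − C(after)/C(baseline). The PBS and TDE losses will appear together as the primary outcome. Contrast that reappears in TDE will not be credited to extracted lipid.

5. As an exploratory, unvalidated check, we will replace each rate with v × [R(tissue) − R(medium)] and recompute C. In this model, tripling the volume makes a 30% residual appear to be 10%. Similar corrected contrasts in the two media will support dilution. A mismatch will suggest solvent effects or an inadequate model.

6. We will inspect vial rates and echo decay curves, since TDE modifies relaxation and supplies proton signal.

7. We will compare cleared and untreated offcuts for iron, whose loss chiefly affects R2*, and for lipid, which persists longest in white matter.

We anticipate partial recovery but will assume no particular amount. The evidence is sparse and does not distinguish shrinkage from solvent effects. Neither outcome will be presented as a pure lipid fraction.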